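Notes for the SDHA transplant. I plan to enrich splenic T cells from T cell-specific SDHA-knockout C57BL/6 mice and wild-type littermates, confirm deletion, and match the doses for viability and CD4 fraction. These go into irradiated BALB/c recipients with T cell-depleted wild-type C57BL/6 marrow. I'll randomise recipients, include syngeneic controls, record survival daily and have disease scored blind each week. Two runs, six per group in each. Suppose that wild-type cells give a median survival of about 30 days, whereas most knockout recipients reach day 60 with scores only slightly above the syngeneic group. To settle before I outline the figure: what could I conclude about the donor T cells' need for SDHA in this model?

The marrow is wild-type in both arms, so recipients of knockout T cells can eventually make SDHA-sufficient T cells of their own. Could those blur the comparison? They would take weeks to emerge from an irradiated thymus and would be largely tolerised to the host during development. Acute disease in this C57BL/6 into BALB/c model is driven by the mature T cells in the inoculum. Both arms also receive the same depleted marrow, and any disease caused by its residual T cells would tend to narrow the gap. It cannot account for the protection.

The comparison itself is sound. Deletion is confirmed, and matching viability and CD4 fraction means that the knockout arm does not simply get fewer live cells or fewer of the CD4 cells that chiefly drive lethality here. The syngeneic group shows how much illness comes from irradiation and transplantation alone. With twelve randomised recipients per group, a median survival of about 30 days against most surviving to day 60 is a large effect, supported by blind scoring.

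I could conclude that donor T cells need SDHA to cause full-severity, lethal acute graft-versus-host disease in this model. That requirement could lie in their expansion, persistence or effector function, which these endpoints do not separate. For the figure, I'll show deletion first, then Kaplan–Meier curves with a log-rank test stratified by run, then weekly scores with the numbers still alive and the syngeneic baseline.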